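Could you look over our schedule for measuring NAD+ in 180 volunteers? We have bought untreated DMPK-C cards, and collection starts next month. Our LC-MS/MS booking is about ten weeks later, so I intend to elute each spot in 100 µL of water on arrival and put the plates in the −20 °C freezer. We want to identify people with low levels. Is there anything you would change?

Yes, add 200 µL of acetonitrile to every 100 µL of eluate before it goes into the freezer. That gives about 67% solvent. Spots lose NAD+, but plain water eluates can climb to roughly 1.5 to 2.7 times their initial level at −20 °C, probably through residual enzyme activity. The very people you want to find could look normal, and solvent added at thawing would come too late.

1. Switch to guanidinium-coated cards if you can, since they also prevent the climb.
2. Refrigerate the dried cards and extract promptly. Untreated ones can lose over a third in two days at room temperature.
3. Put labelled internal standard in the elution water, then add the acetonitrile straight after elution.
4. Test card storage and ten-week extract storage separately, accepting 85–115% of the initial concentration. Use several donors, including some with low NAD+, for whom evidence is lacking.
5. Compare the complete procedure with immediately extracted blood from the same people, especially around your cutoff.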